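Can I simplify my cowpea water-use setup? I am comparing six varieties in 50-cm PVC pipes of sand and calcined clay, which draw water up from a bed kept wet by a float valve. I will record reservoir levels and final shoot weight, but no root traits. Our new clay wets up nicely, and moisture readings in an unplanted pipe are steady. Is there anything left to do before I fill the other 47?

Most people would pour the mix straight in, reasoning that plastic sleeves serve only to slide roots out. I would line every pipe with polyethylene anyway, including the borders. In this kind of system, soybean can grow stunted and shallow-rooted in bare PVC. If cowpea does too, you would be ranking varieties by the water use of impaired plants.

Insert polyethylene tubing, leave its bottom open so the mix stays in contact with the wicking surface, and tap the pipe as you fill it.

The evidence is limited to one soybean system and the cause is unknown, so cowpea may behave differently. To find out, grow several lined and several bare pipes side by side, then compare shoot mass and rooting depth. Keep the sleeves until you have that answer.

Your clay also needs a living test. A product can wick perfectly well and still cause necrotic leaf spots or early death. Raise a few cowpeas to maturity in lined pipes of your exact mix, and fill the rest only if they stay healthy.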